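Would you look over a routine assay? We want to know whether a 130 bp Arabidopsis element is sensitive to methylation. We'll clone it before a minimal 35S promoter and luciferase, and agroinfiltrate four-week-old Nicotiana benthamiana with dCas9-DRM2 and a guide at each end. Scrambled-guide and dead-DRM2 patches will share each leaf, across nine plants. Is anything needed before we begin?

Every treatment you list pushes in one direction, and your host can push that way too. If the background has done most of the work, the experimenter's contribution looks trivial. Cell culture offers an example: medium with platelet lysate can activate interferon signalling in untreated glioblastoma cells, probably making real inducers look weak.

For you, the background is the leaf, which probably methylates some elements after the T-DNA arrives. Both of your controls would carry those marks, so neither would warn you, and you could report no sensitivity where there is a strong one.

You need a demethylase arm first. The evidence is limited, but an element that shows nothing with DRM2 can respond clearly when methylation is removed. Add dCas9-TET1, its dead version and dCas9 alone. Design a central guide as well, and run all three guides individually against the scrambled one, because end guides may miss the important cytosines. Keep DRM2 in case your element escapes the host, and bisulfite sequence targeted and scrambled patches. If the scrambled ones are near saturation, rely on TET1 in the leaf and test added methylation in methylation-free Saccharomyces cerevisiae.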